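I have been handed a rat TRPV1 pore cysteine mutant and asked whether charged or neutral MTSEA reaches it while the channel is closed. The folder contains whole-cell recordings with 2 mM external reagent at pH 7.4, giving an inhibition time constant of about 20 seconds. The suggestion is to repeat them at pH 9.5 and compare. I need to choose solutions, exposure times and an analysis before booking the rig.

My first instinct is to predict 200 seconds if the charged form reacts. But 2 mM may be nearly saturating, with bound reagent waiting for a slow rearrangement to uncover the cysteine. Then τ ≈ τmin × (1 + K/C), where C is the active concentration and K gives half the maximal rate. A small slowing would not exclude the charged form, and I cannot assume that extra thiolate will speed things up.

The essential addition is dilution at fixed pH. I will run 2 and 0.1 mM at both pH values.

Provisionally taking K as 0.2 mM, I expect roughly 40 seconds for alkaline 2 mM reagent. I will allow 160 to 200 seconds of cumulative exposure and continue if there is no plateau. The dilute solutions will need longer, especially the alkaline one.

I will alternate reagent and control sweeps to correct for rundown, read inhibition after washout to exclude reversible block, and put cysteine in the pipette to catch reagent crossing the membrane.

The charged fraction is 1/(1 + 10^(pH − 8.5)). I must measure pH in the finished solutions, since the drop from pH 7.4 is tenfold at 9.5 but thirtyfold at 10.0.

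Next I will plot τ against 1/C twice, once for each form, leaving the intercept free. The intercept estimates τmin, and slope divided by intercept estimates K. I will favor the form that brings every condition onto one rising line, checking rank order because the most dilute point could carry the fit. A negligible intercept returns me to bimolecular scaling. If neither form fits, I will examine cysteine ionization, hydrolysis and pH-dependent gating.

If we later compare open and closed accessibility, I will dilute until both rates respond, confirm that their ratio holds, and compare it with the change in open probability.

The evidence for saturation is narrow, so I need this mutant's own K and τmin. Even a clear floor would not prove the conformational explanation.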